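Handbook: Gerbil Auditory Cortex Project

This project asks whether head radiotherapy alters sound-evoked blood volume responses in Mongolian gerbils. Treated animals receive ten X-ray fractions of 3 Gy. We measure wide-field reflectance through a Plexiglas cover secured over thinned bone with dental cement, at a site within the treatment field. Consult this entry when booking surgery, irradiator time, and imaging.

1. Randomize age-matched gerbils to X-rays or anesthesia alone. The unirradiated group replaces pretreatment imaging.
2. Finish every fraction before fitting covers. Irradiation can degrade a cemented cover's optics and imitate weakened responses, which neither baselines nor unexposed sham covers would control for.
3. Implant both groups once skin and weight permit, and image them together, so animal and cover ages match.
4. Log reflectance and vessel sharpness each session. The concern rests on limited mouse evidence, so anyone needing baselines should first verify that exposed and unexposed covers stay equally clear on living gerbils.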